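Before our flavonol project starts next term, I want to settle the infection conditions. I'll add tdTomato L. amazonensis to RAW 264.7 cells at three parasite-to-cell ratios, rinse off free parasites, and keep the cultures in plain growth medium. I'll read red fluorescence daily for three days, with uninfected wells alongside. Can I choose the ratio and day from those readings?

Yes, fluorescence suits this job. The readout runs into trouble when galangin, fisetin or morin is present at tens of micromolar, where added background hides the dose response and potency requires amastigote counts. Your cultures will be in plain medium, and cells and medium contribute very little signal.

Subtract each day's uninfected mean, keep the reader settings constant, and plot signal against time for each ratio. Then pick the combination that gives a strong, reproducible reading with a healthy monolayer.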